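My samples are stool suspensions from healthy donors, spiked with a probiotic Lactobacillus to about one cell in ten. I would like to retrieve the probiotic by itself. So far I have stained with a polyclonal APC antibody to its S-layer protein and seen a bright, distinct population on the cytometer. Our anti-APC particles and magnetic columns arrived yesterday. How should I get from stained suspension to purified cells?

Plan to treat the bead-bound cells with trypsin. Stool bacteria can attach to your probiotic, apparently through surface proteins, so loading directly would retain them too. Extra rinsing or a second column is unlikely to break those contacts.

Wash the stained cells at 13,000 × g for 5 minutes. Bind 10 µL particles for 15 minutes at 4 °C in 100 µL PBS with 2 mM EDTA and 3% heat-inactivated fetal bovine serum. Wash in separation buffer and aspirate completely so that serum cannot block the enzyme.

Now give the cells 15 minutes at 37 °C in about 500 µL of 0.25% trypsin-EDTA. The label and beads can stay on while the neighbours detach. Apply to a conditioned column in the magnet, wash three times, and elute off the magnet in 500 µL.

This has little validation beyond one strain, so process an untreated aliquot alongside and compare eluates and flow-throughs. Unstained eluate events should decline while probiotic recovery holds. Cut the digestion time if it does not hold. Confirm by culture and sequencing, because mixed clumps register as positive.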